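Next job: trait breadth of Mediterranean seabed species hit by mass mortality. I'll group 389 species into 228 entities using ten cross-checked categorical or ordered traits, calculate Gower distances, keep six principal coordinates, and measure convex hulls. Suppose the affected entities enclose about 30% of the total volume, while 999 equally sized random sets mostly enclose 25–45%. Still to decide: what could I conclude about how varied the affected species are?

Convex hulls were designed for continuous coordinates with Euclidean distances, whereas your traits are categories and ranks. Gower distances need not embed perfectly in such a space, and keeping six axes discards some information, so the volumes could be distorted. To change your reading, however, the distortion would have to move the affected set from inside the random range to beyond its edge. Six axes usually represent ten partly correlated traits reasonably well, and the random sets pass through the same geometry. I would expect the percentage to shift with the number of axes much more than its standing among the random sets. Comparing embedded with original distances, and repeating with five and seven axes, would confirm that.

Hulls also treat the space between points as filled and depend on the outermost entities. A few unusual victims could thus conceal a cluster of similar ones. That limits the claim to overall breadth, but it does not invalidate the comparison. The strong dependence of hull volume on the number of points is already handled by your equally sized draws.

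You can conclude that the affected entities span about 30% of the trait volume of this species pool, and that this is about as broad as a random selection of the same number. The value lies toward the lower side of the usual 25–45%, but gives no evidence that they are unusually narrow or unusually varied. Report it with its percentile among the 999 draws. It does not mean that 30% of ecosystem function was lost, or that mortality is indifferent to traits, since particular growth forms could still be overrepresented within an ordinary-sized hull.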